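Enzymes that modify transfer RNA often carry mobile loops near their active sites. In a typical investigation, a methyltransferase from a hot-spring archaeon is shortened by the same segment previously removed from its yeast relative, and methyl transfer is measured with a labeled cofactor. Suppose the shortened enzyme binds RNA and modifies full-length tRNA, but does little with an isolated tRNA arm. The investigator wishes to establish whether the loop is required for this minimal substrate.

Locate both ends of the deletion on an RNA-bound structure, and mark neighboring residues that touch the substrate. Lacking a structure, mark conserved edge residues, especially arginine and lysine. Annotated loops sometimes include ordered hinges, and removing a single hinge contact can make the whole loop appear essential. Routine controls miss this because binding may persist, and full-length tRNA may offer enough other contacts to compensate.

Three constructs resolve the ambiguity. An interior deletion removes disordered, variable residues and retains all marked ones. An add-back returns only the suspect residue to the borrowed deletion. A point mutant replaces that residue with alanine in the complete protein. Where no suspect emerges, shorten the deletion from each end in turn.

Assay the set with wild type across roughly a thousandfold range of enzyme, comparing amounts that methylate the isolated arm equally. An active interior deletion and add-back, together with an impaired point mutant, assign the defect to the hinge. A folded enzyme that stays impaired with its hinges intact implicates the body. Either verdict applies only to the activity tested.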